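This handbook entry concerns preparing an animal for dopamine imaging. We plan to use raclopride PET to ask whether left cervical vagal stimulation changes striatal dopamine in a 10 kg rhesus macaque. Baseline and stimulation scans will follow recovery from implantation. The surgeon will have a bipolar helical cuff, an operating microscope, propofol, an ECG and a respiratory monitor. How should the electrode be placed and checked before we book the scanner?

Most people would wrap the nerve as they find it and look for a falling heart rate. But the sympathetic trunk usually runs beside the rhesus left vagus, sometimes merged with it, so that cuff could stimulate both throughout the scan. A well-placed cuff also changes heart rate very little.

1. Expose about 3 cm of vagus and track the trunk along all of it. Wherever it cannot be followed, suspect merging. Take the most time here, because the monitors cannot prove that the trunk is excluded.
2. Dissect the trunk away. Keep the epineurium intact if the nerves are distinct, and open their shared sheath delicately only if they are merged, because opening it endangers the fiber bundles.
3. Fit a cuff of 2 mm inner diameter, which suits animals of 8–12.5 kg. Check every coil, since anything enclosed can be stimulated.
4. With the animal breathing on its own under propofol, run 30-second biphasic trains at 30 Hz and 100 µs per phase, resting at least 30 seconds between them. Increase current within 0.2–2 mA until breathing slows, as this is the better sign of vagal engagement.
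5. Expect respiratory rate to fall by about half above roughly 1 mA, with little cardiac change. Watch the whole train, because slowing starts about 15 seconds in.
6. If heart rate rises, search for enclosed sympathetic tissue, reseat and retest while the neck is still open.

Is this sure to give purely vagal stimulation? You can rely on dissection to keep a distinct trunk out, and on slowed breathing to show vagal engagement. Some sympathetic fibers may nevertheless remain within the vagus. Also, the evidence that capture raises heart rate is thin, so reseating is worth doing but must be judged by the retest. Book the scans when the trunk is visibly outside and the breathing response is confirmed.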